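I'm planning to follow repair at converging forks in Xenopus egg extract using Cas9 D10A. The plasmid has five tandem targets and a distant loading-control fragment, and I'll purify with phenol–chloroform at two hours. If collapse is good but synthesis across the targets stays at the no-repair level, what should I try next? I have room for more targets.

Most people would suspect loss of large repair products on a spin column, but your extraction avoids that.

I would look at how hard you are already pushing. When a response rises and then falls with dose, too much resembles too little. Chemists labelling ketones in natural organic matter get nearly as little product from a large reagent excess as from a shortage, for unknown reasons. Targets are your reagent, so adding more could entrench a false negative.

With H840A, five tandem targets prevent detectable completion while one allows it, probably because Cas9 sits in the way. For D10A this is only a suspicion, so try one target, with about six replicates and a nuclease-dead control. Measure the collapsed fraction, f, and look for signal above 1 − f/2 of control. If none appears, use gel-purified, enzyme-nicked circles with Tet repressor flanking the nicks as your positive control.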